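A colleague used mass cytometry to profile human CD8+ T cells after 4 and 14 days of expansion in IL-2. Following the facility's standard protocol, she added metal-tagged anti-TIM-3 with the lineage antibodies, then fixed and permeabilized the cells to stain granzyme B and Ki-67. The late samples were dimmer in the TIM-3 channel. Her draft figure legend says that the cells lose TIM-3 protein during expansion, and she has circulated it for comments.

The legend claims more than was measured. Although these cells were eventually permeabilized, they met the TIM-3 antibody while their membranes were intact, so that channel reports the surface pool. By two weeks, such effectors can carry much of their TIM-3 internally. Their total content could have increased over the very period in which her signal dropped.

I recommend a rerun with two portions of every sample. Saturate surface TIM-3 in both, then fix, permeabilize and block them identically. Include the same metal conjugate in the intracellular cocktail for just one portion. Keeping the tag the same avoids comparing channels of different sensitivity. Titrate this extra stain on unstimulated Jurkat cells, because opened cells bind more antibody nonspecifically.

Using untransformed, background-corrected medians, she should divide day 14 by day 4 within each donor, once for the surface portion and once for the restained, total portion. A declining surface-to-total ratio would suggest an inward shift. Since this adaptation is unvalidated, she should check abundance with a whole-cell immunoblot and location with confocal imaging.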